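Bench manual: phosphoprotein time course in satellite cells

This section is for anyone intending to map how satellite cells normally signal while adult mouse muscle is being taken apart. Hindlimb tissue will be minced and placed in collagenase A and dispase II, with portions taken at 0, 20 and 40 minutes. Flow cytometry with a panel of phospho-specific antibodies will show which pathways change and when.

When the aim is high yield, expansion or engraftment, we isolate with SB202190 and SP600125, which inhibit the p38 and JNK activity that dissociation provokes. In this experiment the cells' own reaction is the subject, and those drugs would suppress part of the signal being measured.

1. Harvest into plain HBSS/BSA and fix the zero-time portion at once. It provides the baseline and can be dissociated after fixation.
2. Digest the remainder at 37 °C in 2 mg/mL collagenase A and 3 mg/mL dispase II. Keep agitation uniform, since handling is part of the stimulus.
3. Fix each later portion exactly on time, because phosphorylation can change during spins and washes.
4. Permeabilize and stain the portions together, including a satellite cell marker to separate these cells from their neighbors.
5. Include phospho-HSP27 and phospho-c-JUN in the panel to follow the p38 and JNK pathways.
6. Express each signal relative to the same mouse's baseline to allow for differences between animals.

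Use the standard digestion and leave both drugs out.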